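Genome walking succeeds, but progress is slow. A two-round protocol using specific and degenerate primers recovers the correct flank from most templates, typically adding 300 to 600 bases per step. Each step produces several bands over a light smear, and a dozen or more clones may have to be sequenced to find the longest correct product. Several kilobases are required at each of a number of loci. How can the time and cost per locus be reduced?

The quickest saving is to stop cloning and sequence the longest specific band directly. Cloning favours short inserts, so it works against recovery of the product you want.

1. Identify specific bands before sequencing. Reamplify a 1:100 dilution with a third nested primer about 100 bases further along, and look for the corresponding size drop. Ignore bands also made by the degenerate primer alone.
2. Excise the largest shifted band and sequence it with the nested primer. If cloning is unavoidable, purify that band first, size inserts by colony PCR and sequence two or three.
3. Lengthen each step with intact DNA, a long-range polymerase and extensions of four to five minutes. Run three or four degenerate primers separately, advancing all loci in parallel.
4. Place the next primers about 100 to 200 bases inside the new sequence, so the overlap verifies each step.

If steps stay short, switch to inverse or adapter-ligation PCR with several six-base cutters. These often give 1 to 3 kb, and the same libraries serve every locus.

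With many loci, price nanopore sequencing of the pooled walking products, or of the whole genome if it is small. Check related assemblies too, since they may allow direct long PCR. Whichever route you take, confirm each assembled flank by amplifying across it from genomic DNA to exclude chimeras.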